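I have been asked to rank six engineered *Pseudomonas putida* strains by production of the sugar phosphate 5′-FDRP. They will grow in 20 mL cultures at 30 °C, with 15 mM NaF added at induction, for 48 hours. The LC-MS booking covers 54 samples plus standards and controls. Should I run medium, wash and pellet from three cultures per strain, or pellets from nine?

Nine replicates are attractive, but that design makes a claim about whole cultures from one fraction. When a separation sends some of the target elsewhere, the retained part reads low, and replication only makes the wrong number more precise. I remember this from proteoglycan work on diseased aorta. An ion exchange column enriches molecules with charged sugar chains, while cleaved fragments lacking the chains elute earlier and are undercounted.

My pellet would be the enriched fraction, and my supernatant the early eluate. I could end up ranking the strains by what they retain, or calling all six inactive.

From its phosphate group, I would have guessed that 5′-FDRP stays inside. In this host at this fluoride dose, however, it is mostly in the medium, with almost none in cell extracts. Good growth won't reassure me, because it can mask fluoride-associated membrane damage. Whether the product leaks or is exported remains open.

So I will take three cultures and all three fractions. I'll calibrate in medium at submicromolar concentrations, spike pellets before extraction, and sum the recovery-corrected amounts per milligram of dry cells. For pellets below the quantification limit, I'll substitute that limit and give the extracellular share as a lower bound.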